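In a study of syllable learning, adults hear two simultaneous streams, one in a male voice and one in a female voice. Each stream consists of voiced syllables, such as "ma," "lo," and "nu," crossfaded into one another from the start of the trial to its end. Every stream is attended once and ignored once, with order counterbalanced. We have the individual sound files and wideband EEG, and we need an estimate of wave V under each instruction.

Begin with how the voltage arises. Each stream drives the auditory nerve at a rate x, and the brainstem adds a delayed, filtered copy of that rate to the EEG:

y = h₁∗x₁ + h₂∗x₂ + noise.

Convolution becomes multiplication in the frequency domain. If the streams are uncorrelated, the other stream acts as noise, and least squares gives H = conj(X)·Y / |X|² for each.

Narrated stories require another term. Their long pauses, even when capped at 500 ms, evoke cortical offset and onset responses that vary with attention. These are locked to gaps in x, so they survive averaging and emerge as a slow shift through zero lag that resembles a brainstem effect. One then zeroes the EEG during either talker's long pauses before deconvolving.

Crossfaded syllables leave no such gaps. That term is absent, and the ordinary estimator applies to the full recording:

1. Filter the continuous EEG causally at 30–2000 Hz with a first-order Butterworth filter, then epoch it and correct clock drift.
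2. Obtain x for each stream by summing modeled auditory nerve firing rates across characteristic frequencies and resampling to the EEG rate.
3. Give each trial a weight b equal to its inverse EEG variance, normalized so that the weights sum to one. Noisier trials then count for less.
4. For each condition, compute TRF = IFFT[Σ b·conj(X)·Y / mean(|X|²)], summing and averaging over trials.
5. Shift the result later by the model's latency, since the regressor already contains that delay.
6. Confirm that the baselines agree at negative lags, then compare the maxima between 4 and 9 ms.

The same streams contribute to both conditions, so their acoustics cannot explain a difference. Verify that listeners attended by finding an enhanced cortical negativity near 100 ms in a separate low-frequency analysis. If wave V appears unchanged, quantify the evidence with a Bayes factor, remembering that scalp EEG may miss some subcortical effects.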